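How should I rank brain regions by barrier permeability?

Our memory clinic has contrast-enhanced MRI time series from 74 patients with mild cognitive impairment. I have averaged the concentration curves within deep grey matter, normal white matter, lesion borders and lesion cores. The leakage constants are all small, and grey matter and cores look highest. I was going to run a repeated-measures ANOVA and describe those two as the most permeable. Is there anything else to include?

Fit your regional comparison twice, with and without plasma volume (vp) as a covariate. A Patlak fit gives vp as its intercept and your leakage constant, PS, as its slope. With one row per patient and region, run:

`mmrm(PS ~ region + us(region | id), data = d)`

`mmrm(PS ~ region + vp + us(region | id), data = d)`

Publish the contrasts side by side with confidence intervals, along with the vp coefficient and each region's vp. Plot PS against vp to confirm that the regions overlap and follow roughly straight, parallel trends.

The reason is that PS is approximately permeability times vessel surface. Grey matter has more surface, so it collects more gadolinium even through equally tight walls. Your ANOVA would rank leakage per volume of tissue.

Read the adjusted result cautiously too. A remaining elevation hints at greater permeability. However, cores may contain fewer, broader vessels, holding more plasma for each unit of wall, so their elevation could vanish even if those walls really are leakier.

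Findings on whether core and border vp are raised or reduced are mixed. Establish both directions in your patients before interpreting the adjustment.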